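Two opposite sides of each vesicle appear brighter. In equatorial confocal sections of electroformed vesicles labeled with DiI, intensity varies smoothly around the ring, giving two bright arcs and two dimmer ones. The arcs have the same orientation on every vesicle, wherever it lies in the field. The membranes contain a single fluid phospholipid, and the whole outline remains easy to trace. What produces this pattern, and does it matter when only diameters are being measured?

This is almost certainly photoselection by the linearly polarized excitation laser. DiI sits with its absorption dipole roughly parallel to the membrane surface, so it is excited most strongly where the membrane runs along the polarization direction and least where it runs across it. That gives two bright arcs with the same orientation on every vesicle. Uneven illumination would depend on position in the field, and a single fluid lipid has no domains to partition the dye.

It does not matter for diameters, since the whole outline is traceable. Focus at the widest section and fit a circle to the peak positions of radial intensity profiles. Avoid relying on a single intensity threshold, which can thicken the bright arcs and break the dim ones, and keep the bright arcs below saturation.

If you later need uniform intensity, a quarter-wave plate in the excitation path, set to give circular polarization, will largely even out the ring. For comparing brightness between vesicles, averaging around the full circumference is usually enough.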